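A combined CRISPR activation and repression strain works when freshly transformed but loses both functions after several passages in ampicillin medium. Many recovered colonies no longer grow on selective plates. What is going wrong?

The strain is most likely losing its plasmid because ampicillin selection fails during growth. Beta-lactamase destroys the drug within hours, and each passage carries enzyme into the new medium. Cells that shed the burdensome CRISPR plasmid then take over. Losing dCas9 or the guides removes both functions at once, and the loss of resistance points to plasmid loss more than mutation.

To confirm it, plate a passaged culture without antibiotic and patch about 50 colonies onto each antibiotic separately. This shows which plasmid is going, and colony PCR will verify its absence. Then work through these fixes.

1. Strengthen selection. The best fix is to swap the marker for kanamycin, chloramphenicol or spectinomycin, whichever is free. Meanwhile, use carbenicillin at 100 µg/ml, wash cells before each transfer and avoid long periods in stationary phase. Carbenicillin is also degraded, so it only partly helps.
2. Reduce the burden. Excess dCas9, activator expression or repression of a gene needed for growth all favour escapees. Keep the system uninduced until the experiment, and use a tight promoter on a low-copy plasmid. Compare growth with empty-vector and non-targeting controls to see whether the proteins or the guides are costly.
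3. Check compatibility if you have more than one plasmid. ColE1, pMB1, pUC and most pET origins belong to the same incompatibility group, so pair one with p15A or pSC101, and give each plasmid its own marker.

If some colonies remain resistant but inactive, get whole-plasmid sequencing on two or three. Look for insertion elements in dCas9 and deletions between repeated guide promoters or scaffolds. Lower expression helps with the first, while varied parts and a recA host help with the second.

Don't try to rescue the passaged culture. Retransform, freeze a verified clone immediately and start each experiment from that stock. If you need long cultures, integrate dCas9 and the activator into the chromosome.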